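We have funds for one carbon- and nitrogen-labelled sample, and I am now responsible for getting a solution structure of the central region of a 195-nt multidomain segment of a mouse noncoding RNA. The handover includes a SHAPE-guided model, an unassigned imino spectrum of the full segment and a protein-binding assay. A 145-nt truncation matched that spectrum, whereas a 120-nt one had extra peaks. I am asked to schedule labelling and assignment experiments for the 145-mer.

The whole schedule depends on which molecule I label, and 145 nt will be hard to assign. The 120-mer's failure sets no lower limit. It may contain half of a severed helix that pairs in the wrong place, in which case cutting further could restore the fold. The SHAPE model cannot settle this, because models can invent stems, miss hairpins and overlook essential end residues. I will find the boundaries with unlabelled RNA first.

1. I will record a fresh full-length 1D imino reference in 20 mM MES, pH 6.0, with 50 mM NaCl at 298 K. Mild acidity reveals more noncanonical signals. All fragments get identical conditions.

2. I will take 10, 20, 30 and 40 nt off both ends together, continuing to the central region and accounting for residues added for transcription.

3. I will list new and missing peaks. Even one clear newcomer is suspect. Flank signals may disappear, but core signals must stay. For now, a peak counts as core if any shorter fragment shows it at its full-length position.

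4. I will recombine the primers for asymmetric fragments at 10-nt spacing, going well below 120 nt. Returning native peaks will mark promising ends.

5. Where neighbours bracket a change, such as extra peaks in the longer and absent peaks in the shorter, I will scan between them even though both fail. Starting from the shorter, I will hold one end and add one nucleotide at a time, since jumps of two or three could skip the only clean boundary. Then I will try shortening the other end.

6. I will pick the shortest fragment with all core peaks and no new ones, overlay its imino NOESY on the full-length one, and run the binding assay.

Only then will I label it, guiding assignment with models that fit the observed noncanonical pairs. Support for this approach is slim, without magnesium and with fine scanning only at a 3′ end, so my own series must show how sensitive this RNA is. Matching iminos will not prove identical tertiary structure, and if the segment behaves as one domain, there may be no separable core.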